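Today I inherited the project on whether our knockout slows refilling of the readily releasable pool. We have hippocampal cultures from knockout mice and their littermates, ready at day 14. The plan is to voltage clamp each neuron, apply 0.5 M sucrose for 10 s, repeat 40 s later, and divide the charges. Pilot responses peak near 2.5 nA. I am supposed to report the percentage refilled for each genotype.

I cannot call that ratio the percentage refilled. Sucrose itself may roughly double access resistance by the second pulse, reducing the driving force and understating recovery. That figure rests on little evidence, so I will measure it here. About 100 ms before each pulse, I will apply a 5 mV hyperpolarizing step and divide it by the peak capacitive current. I will report both resistances and present the charge ratio as relative recovery between genotypes, after confirming similar resistance changes and response sizes, because larger currents lose proportionally more.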